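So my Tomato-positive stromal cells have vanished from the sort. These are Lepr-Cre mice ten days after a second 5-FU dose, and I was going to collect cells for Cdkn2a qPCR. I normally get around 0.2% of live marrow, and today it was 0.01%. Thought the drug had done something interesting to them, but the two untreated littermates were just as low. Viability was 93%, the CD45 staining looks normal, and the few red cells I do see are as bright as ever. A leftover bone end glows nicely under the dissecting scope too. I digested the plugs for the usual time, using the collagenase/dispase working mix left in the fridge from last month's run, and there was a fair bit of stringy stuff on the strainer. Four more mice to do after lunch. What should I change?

Make fresh enzyme. Collagenase/dispase loses activity over a month in the fridge at working strength, and Lepr cells stay trapped in undigested matrix while blood cells fall out normally. Your stroma was probably in that stringy material. The low controls argue against 5-FU, and the bright cells and glowing bone show the reporter is fine.

Use powder or frozen stocks at your usual concentrations. A standard mix is 3 mg/ml collagenase I, 4 mg/ml dispase and about 100 µg/ml DNase I in HBSS with calcium and magnesium. Keep EDTA out of the digest. The DNase covers the second possibility, which is that released DNA is tangling cells into strings.

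Prewarm 1 to 2 ml per mouse and do two or three rounds of 10 to 15 minutes at 37°C with gentle mixing. After each, let the fragments settle, move the supernatant into cold buffer with 2% serum and 2 mM EDTA, and add fresh enzyme to the remainder. Pipette gently and continue until the plug has essentially gone, then filter at 70 to 100 µm.

If you still have this morning's strainer, put it under the dissecting scope. Red strands would confirm where the cells went. You can redigest them as a test, but I'd leave those cells and this morning's sort out of the qPCR comparison, since they were handled differently.

After lunch, take one mouse first, untreated if possible, and check that you're back near 0.2% before culling the others. If it's still low and the strainer glows, add another round or borrow a different enzyme lot. If the strainer is clean, open up the scatter and singlet gates and backgate on Tomato, since these cells are easily clipped. Crushing and digesting the bones is the fallback, though it adds labelled osteoblasts.

Sort straight into lysis buffer and record absolute counts, because 5-FU changes marrow cellularity and therefore your percentages.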